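A protein engineer would ordinarily suppose that the leading segment of trypsin's precursor just keeps it inactive until cut off. Yet exchanging that segment for a different cleavage site reduces both yield and activity, possibly because it also helps the protein fold.

Catalytic residues can be equally versatile. In a protease that works within membranes, mutating them stops cleavage but also weakens the binding that protects a partner protein. In both examples, a part's familiar role conceals another.

Exercise.

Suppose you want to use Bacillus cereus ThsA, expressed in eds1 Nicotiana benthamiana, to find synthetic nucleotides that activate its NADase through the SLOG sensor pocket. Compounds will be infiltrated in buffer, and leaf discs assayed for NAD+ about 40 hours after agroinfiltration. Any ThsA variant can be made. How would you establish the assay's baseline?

Solution. A disabled pocket seems ideal, but "sensor", like "leading segment" or "catalytic residue", may be an incomplete description. The SLOG domain apparently also keeps ThsA switched off. Unlike the proteases, this enzyme gains activity when altered: the pocket mutant R371A depletes NAD+ and eventually kills these leaves without any signal. Against that baseline, real activators could be missed.

Use wild type with buffer as the baseline, and test each compound on catalytically dead N112A to reveal unrelated NAD+ loss. Consider every pocket mutant a possible gain-of-function allele. Before using one to check specificity, compare it with unstimulated wild type in the same leaves at similar protein levels, and reject it if it lowers NAD+ further.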